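An ingredient that vastly outnumbers the molecules under study can change their behaviour through even feeble interactions. Ammonium acetate, the customary buffer for weighing intact proteins by mass spectrometry, gives clean spectra while slowing the enzymatic assembly of iron-sulfur clusters, possibly by competing for iron or for an enzyme's substrate site.

Likewise, the salty buffer that suits one family of antibodies against plant cell walls can make other families stain faintly, probably by loosening their grip, so that a plentiful target looks scarce. In both, the medium affects the measurement.

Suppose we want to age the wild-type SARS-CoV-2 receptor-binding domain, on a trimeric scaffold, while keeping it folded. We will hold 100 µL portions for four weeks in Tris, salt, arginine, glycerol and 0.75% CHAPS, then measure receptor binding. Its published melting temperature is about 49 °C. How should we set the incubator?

Here the abundant helper is the detergent CHAPS, which can favour unfolding, probably by coating exposed oily surfaces. In this formulation the domain melts near 37 °C, roughly 12 °C below its detergent-free value. A conventional 37 °C hold would unfold about half immediately, and the ensuing damage would pass for ordinary ageing.

CHAPS is the likely but unproven cause, and results for other proteins vary even in direction, so check yours. Since the formulation is what we are testing, keep it and adjust the temperature. Record melting curves with and without detergent, then incubate below the onset of unfolding, here near 25 °C.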